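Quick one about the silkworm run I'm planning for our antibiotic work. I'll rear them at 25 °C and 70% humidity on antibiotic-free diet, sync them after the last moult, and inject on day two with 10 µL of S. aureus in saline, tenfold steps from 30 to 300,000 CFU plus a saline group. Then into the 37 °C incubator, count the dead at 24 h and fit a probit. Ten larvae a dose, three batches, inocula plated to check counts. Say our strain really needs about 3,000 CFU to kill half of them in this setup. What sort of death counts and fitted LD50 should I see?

Let's imagine we get the wrong LD50 even though the saline larvae live and the plate counts match. What could those controls miss? Heat is the candidate, since 37 °C is stressful for silkworms. If it killed them outright, we'd see that in the saline group, and a single day in the last instar should generally be tolerated. The hidden version is that heat weakens their defences while speeding bacterial growth. That could shift the LD50 substantially compared with 25 °C, but our 3,000 CFU is defined in this setup, so it's already included. Disrupted spinning or pupation would come well after we score.

Now we put 3,000 on the board. It sits in the middle of our five doses, with two logs on either side, so the fit is well bracketed. The tails depend on the slope, which we don't know yet.

Assuming a moderate slope, we'd expect roughly 0 dead out of ten at 30 CFU, 1 or 2 at 300, 5 at 3,000, 8 or 9 at 30,000 and 10 at 300,000, with none or the odd one in saline. The middle dose could easily give 3 to 7 in any batch. With 30 larvae per dose, we should fit an LD50 near 3,000 CFU, roughly within 1,500 to 6,000.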